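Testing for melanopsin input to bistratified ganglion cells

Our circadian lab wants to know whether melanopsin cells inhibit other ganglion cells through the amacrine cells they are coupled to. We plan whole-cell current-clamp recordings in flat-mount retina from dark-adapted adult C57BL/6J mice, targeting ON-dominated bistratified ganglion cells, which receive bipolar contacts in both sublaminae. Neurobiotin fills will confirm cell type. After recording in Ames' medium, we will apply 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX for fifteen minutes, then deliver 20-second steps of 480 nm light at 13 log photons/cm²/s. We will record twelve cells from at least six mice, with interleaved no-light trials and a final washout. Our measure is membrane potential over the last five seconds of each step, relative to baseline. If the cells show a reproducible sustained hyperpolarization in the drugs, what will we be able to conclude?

A cell with bipolar contacts in the OFF sublamina can hyperpolarize in light simply by losing tonic excitation. Your interpretation therefore depends on how completely the drugs silence that route, because 480 nm light at this intensity drives rods and cones as well as melanopsin.

L-AP4 at 100 μM should suppress ON bipolar responses well. In doing so, however, it also removes crossover inhibition from the OFF pathway, which can expose OFF input in a cell that looked ON-dominated in Ames'. DNQX is then your main barrier, and it competes with glutamate that cones release continuously in darkness. At 40 μM it may leave some kainate receptor current in OFF bipolar cells, though results differ between labs on whether any OFF response survives. That signal would still face DNQX and D-AP5 at the ganglion cell, so I would expect any leak to be small, but it would have exactly the sign you are looking for. Measuring the last five seconds excludes transients, though cone signals can last the whole step.

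L-AP4 also activates group III receptors on inner retinal terminals and can reduce transmitter release, potentially weakening the inhibition you want. Neurobiotin, if supplied as the chloride salt, raises pipette chloride and could shrink it further. Both mainly make a negative result hard to read. Intrinsic melanopsin in a bistratified cell is an unlikely explanation because it should depolarize, and your no-light trials cover drift. Washout shows recovery without identifying the photoreceptor.

A slow onset and a response that lingers for many seconds after the light would favor melanopsin, but your late average discards that information. Even those kinetics would not show that the signal crossed gap junctions, since some melanopsin cells can release GABA themselves.

You could conclude that these cells have a sustained hyperpolarizing light response that survives this cocktail. Melanopsin would be a plausible source, but I am confident that this result alone would establish neither the source nor the coupled amacrine route. I would repeat the same protocol in melanopsin knockout mice. Loss of the response there, with normal responses before the drugs, would support melanopsin dependence, with coupling remaining your proposed mechanism.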